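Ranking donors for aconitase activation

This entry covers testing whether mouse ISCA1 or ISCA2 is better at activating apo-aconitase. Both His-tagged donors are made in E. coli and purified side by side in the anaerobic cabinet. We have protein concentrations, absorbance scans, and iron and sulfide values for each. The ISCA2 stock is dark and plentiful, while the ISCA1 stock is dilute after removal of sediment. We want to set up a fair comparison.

Most people would first add equal amounts of each protein, but that could rank preparation quality instead of donor ability. ISCA2 tolerates anaerobic purification, whereas ISCA1 may precipitate there and yet emerge from air soluble and almost fully loaded.

1. Prepare ISCA1 again, cold, from one pellet divided between air and cabinet with shared buffers. Other groups' outcomes are inconsistent, so we need our own check.
2. Examine the scans first, and favor the cabinet if their shapes differ. Oxygen can convert or relocate a cluster that remains bound.
3. If the shapes agree, keep the route with the greater cluster yield, since total protein includes empty carrier. Multiply moles of soluble monomer by the lower of iron and sulfide per monomer, then halve it.
4. If air alone gives usable protein, compare induced and uninduced ⁵⁷Fe-labeled cells by Mössbauer spectroscopy. This reveals the cluster type before lysis.
5. Assay both donors anaerobically at equal cluster input, supplying at least four irons per aconitase. Include DTT, because building [4Fe–4S] from two [2Fe–2S] clusters requires electrons.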